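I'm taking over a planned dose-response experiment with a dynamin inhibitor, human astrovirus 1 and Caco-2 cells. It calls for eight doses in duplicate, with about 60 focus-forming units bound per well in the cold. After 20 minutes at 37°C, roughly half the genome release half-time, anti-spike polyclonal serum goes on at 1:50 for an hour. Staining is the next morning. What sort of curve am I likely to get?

The timing seems to have been reasoned backwards from a later step: uncoating follows uptake, so uptake must be quicker. That holds for the events, but not necessarily for their measurements. If the treatment used to end a step can also suppress what comes afterwards, the step will appear to finish late.

My vehicle wells will show only virus that is beyond the serum's influence at 20 minutes. That will probably be a few foci out of the 60, so I expect a low, ragged, nearly flat curve, easily mistaken for evidence that dynamin doesn't matter.

Whatever the mechanism, which remains untested, half-escape from polyclonal serum takes about two hours in this system, nearly three times the genome release figure. Even a monoclonal needs about an hour. Before using any inhibitor, I'll add our serum to vehicle wells at 0, 30, 60, 120, 180 and 240 minutes, look for next to nothing at zero, and find when half the no-serum count survives. If I can't fit that in, I'll warm for two hours as a starting estimate.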